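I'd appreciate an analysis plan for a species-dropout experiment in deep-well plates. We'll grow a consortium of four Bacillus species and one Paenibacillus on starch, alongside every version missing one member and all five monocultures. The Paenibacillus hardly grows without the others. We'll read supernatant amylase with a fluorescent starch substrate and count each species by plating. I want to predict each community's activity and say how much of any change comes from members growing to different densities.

Build the baseline from whole-culture rates. Multiplying monoculture activity per cell by community counts gives several times the error of simple addition, and up to hundreds of times with a rescued strain like your Paenibacillus. In most of these species, activity saturates or stays level as counts increase, perhaps because starch breakdown products repress amylase expression.

1. Convert fluorescence slopes to activity per millilitre, keeping medium, harvest time and assay conditions identical.

2. Predict each community by adding its members' monoculture rates without abundance weights. This is your main prediction, and it should work well for the community lacking Paenibacillus.

3. For the growth question, obtain a range of densities by growing each species alone with 0 to 10% of its partners' spent medium. Pass that medium through a 30 kDa filter and confirm that it has no amylase activity before use.

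4. Fit V(n) = un/(K + n) for each species, with n the density, u the plateau and K the half-saturation density. Flat data won't determine K, so take half the lowest density as a rough upper bound and set u to the mean activity. Spent medium sometimes raises activity, which can push the fitted plateau too high.

5. Sum the curves at the community densities. Expect this to predict much better than per-cell scaling, but less well than step 2.

6. Subtract the summed curves at monoculture densities from that total. Report the difference as the effect of population change.

7. Separately report observed activity minus the step 5 prediction, since the two quantities can partly cancel. This remainder points only indirectly to changed secretion.

8. Wherever Paenibacillus is rescued, expect simple addition to run low and the curves to run high. Use directly assayed activities for the full consortium and the four dropouts that retain it.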